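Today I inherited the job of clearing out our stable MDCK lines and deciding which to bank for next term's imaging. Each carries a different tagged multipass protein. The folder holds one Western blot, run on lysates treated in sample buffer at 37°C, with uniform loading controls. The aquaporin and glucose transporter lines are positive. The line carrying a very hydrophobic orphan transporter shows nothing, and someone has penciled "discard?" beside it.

I could be throwing away a good line. Even 37°C can wipe out one hydrophobic protein's band, whatever its neighbors do. Warming may have spoiled that lysate for good, so I'll harvest again, treat with DNase I, and add one volume of room-temperature 2× Laemmli buffer. Half will sit on my bench and half at 37°C for about 45 minutes. I'll blot equal amounts with similarly handled parental cells and expose generously. Precedent is slim, so I can't count on a band, but the line stays until I've seen the unwarmed lane.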